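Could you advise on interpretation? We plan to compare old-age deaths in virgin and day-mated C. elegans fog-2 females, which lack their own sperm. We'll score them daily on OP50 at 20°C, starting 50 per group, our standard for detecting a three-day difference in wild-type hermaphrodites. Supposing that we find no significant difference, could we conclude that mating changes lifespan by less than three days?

Your sensitivity estimate was made for another sort of animal, and inherited estimates assume that the old rates still apply. Microscopists make this error when they time late meiotic nuclei using a speed that suits earlier ones: the nuclei have slowed, so the journey takes longer than calculated.

Your inherited rate is hermaphrodite retention, above 90%. With females you might keep only about 21 per group, and mistake low power for no effect.

Over half of virgins can rupture at the vulva, although only about 1% desiccate on the wall. A day with males largely prevents rupture, but internal hatching can remove half instead. Similar totals would then conceal differently selected survivors, so your conclusion wouldn't follow.

Laboratories get mixed results, so check with a full-length pilot. Provisionally expect 40–45% to die of old age, and start 100–135 per group, plus spares for failed matings. Tabulate exclusions by cause, report lifespan as conditional on escaping them, and repeat the comparison counting rupture and hatching as deaths.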